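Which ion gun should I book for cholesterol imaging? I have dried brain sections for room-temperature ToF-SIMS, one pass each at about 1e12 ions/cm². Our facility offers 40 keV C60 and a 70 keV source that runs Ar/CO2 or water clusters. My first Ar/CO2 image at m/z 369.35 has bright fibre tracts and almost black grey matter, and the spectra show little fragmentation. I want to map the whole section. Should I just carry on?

That image could lead you to report that grey matter has hardly any cholesterol, when it is present throughout the brain. Darkness there suggests poor sensitivity or matrix suppression.

Counts depend on how much each impact ejects and ionises, as well as how much survives. Under your conditions, expect 40 keV C60 to give more m/z 369 than Ar/CO2, even though it fragments more. However, C60 can also nearly miss grey matter. Labs' results differ, and the reason is unsettled.

Book water clusters first, since water enhances ionisation. Set the size as n = beam energy / (energy per mass × constituent mass). For positive mode, that is 70,000 eV / (0.20 eV/u × 18 u), or roughly 20,000 molecules.

The evidence is limited, so try all three beams on spare tissue at the same dose. Average about five areas each in cortex and corpus callosum, and compare counts / (dose × area). Keep the beam that shows both clearly. If you later switch to negative mode for m/z 385.35, use water, because C60's positive-mode strength does not carry over.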